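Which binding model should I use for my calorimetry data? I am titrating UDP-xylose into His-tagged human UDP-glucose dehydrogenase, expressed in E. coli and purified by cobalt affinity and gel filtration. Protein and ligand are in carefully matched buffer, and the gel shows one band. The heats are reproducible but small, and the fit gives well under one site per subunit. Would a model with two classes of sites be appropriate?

Many of your sites are probably already filled. This enzyme carries UDP-4-keto-xylose from E. coli, a UDP-xylose mimic that survives dialysis and gel filtration, so refitting cannot give you the true affinity. Reload the cobalt column and wash with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Elute and dialyze. Then boil an aliquot at about 7 mg/mL for one minute, cool it and centrifuge. Repeat your titration once the supernatant shows almost no nucleotide absorbance at 262 nm.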